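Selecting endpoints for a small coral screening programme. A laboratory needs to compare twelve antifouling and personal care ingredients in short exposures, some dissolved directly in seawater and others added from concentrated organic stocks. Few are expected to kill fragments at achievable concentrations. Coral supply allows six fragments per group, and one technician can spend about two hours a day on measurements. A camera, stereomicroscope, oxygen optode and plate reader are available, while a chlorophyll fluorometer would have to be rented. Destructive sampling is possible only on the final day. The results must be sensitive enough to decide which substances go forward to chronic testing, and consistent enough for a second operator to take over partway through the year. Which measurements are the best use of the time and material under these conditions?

I would use three measurements, in this order:

1. Score polyp retraction, tissue loss and colour daily from photographs, before handling, with fixed lighting and a colour standard. Allow 30 minutes, plus a quick stereomicroscope check for ejected mesenterial filaments (digestive threads). Reference images let a second operator score consistently.
2. Measure net photosynthesis and dark respiration by optode before exposure and at the end, about 20 to 30 minutes each. Stagger test starts to fit the two hours.
3. Freeze fragments on the final day, then batch chlorophyll and protein on the plate reader, normalised to surface area.

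Rent the fluorometer only for suspected photosystem II inhibitors such as diuron, where effective quantum yield is especially sensitive.

Use seawater stocks where possible. Otherwise, run seawater and solvent controls, keeping carrier at or below 0.02 mL/L, since solvents can cause retraction. Dimethylformamide can trigger filament ejection in otherwise normal-looking corals, so aim for 0.006 mL/L or less, reducing further if solvent controls react. Advance substances showing concentration-related effects, prioritising those nearest environmental levels.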